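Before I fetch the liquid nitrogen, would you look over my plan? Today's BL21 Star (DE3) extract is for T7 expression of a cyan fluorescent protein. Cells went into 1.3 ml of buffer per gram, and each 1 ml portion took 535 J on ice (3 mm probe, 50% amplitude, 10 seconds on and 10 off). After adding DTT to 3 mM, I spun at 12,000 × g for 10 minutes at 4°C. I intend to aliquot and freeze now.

Go ahead and freeze it. An extra hour at 37°C followed by a second spin, known as run-off, becomes worthwhile for this strain when sonication has reached about twice the optimum, roughly 1,070 J/ml with your settings, and has cost the extract activity. You delivered 535 J into 1 ml, essentially the 540 J/ml optimum, so there is no such loss to repair. Direct freezing usually gives the best yield at that dose. Keep the supernatant cold, dispense single-use aliquots, flash-freeze them, and store them at −80°C.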